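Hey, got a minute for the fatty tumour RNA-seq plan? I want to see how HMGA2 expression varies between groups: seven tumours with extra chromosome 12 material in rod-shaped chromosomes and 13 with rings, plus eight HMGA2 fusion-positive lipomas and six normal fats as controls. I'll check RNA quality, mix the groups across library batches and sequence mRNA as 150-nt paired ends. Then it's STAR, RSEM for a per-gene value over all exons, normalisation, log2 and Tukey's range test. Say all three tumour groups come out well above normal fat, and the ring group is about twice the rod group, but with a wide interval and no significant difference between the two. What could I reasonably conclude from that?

I'll follow the HMGA2 message from the tumour to the final number. Fatty tissue gives little RNA, and the extract includes stromal and vascular RNA, so tumour content will add scatter. But normal adult fat expresses very little HMGA2, and with quality checked and batches mixed, I can't see composition or processing plausibly creating a large rise in all three tumour groups.

The more specific issue is which transcript gets counted. Rearranged HMGA2 often keeps exons 1 to 3 and loses the last exons and the long 3′ untranslated region. Such transcripts generally acquire another polyadenylation site, so they should survive mRNA selection, but reads from the partner sequence won't count towards HMGA2. A shorter message gives fewer reads per molecule, and RSEM can correct for that only as far as its annotated isoforms fit. The per-gene value could therefore understate truncated transcripts, perhaps severalfold, in the fusion lipomas and in any ring or rod tumours with breaks in the gene.

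Would that change my reading? Undercounting tumour transcripts would make the rise over normal fat conservative. It could shift a twofold ratio between tumour groups if truncation were unevenly distributed, but that comparison is already unresolved. I would look at coverage of exons 1 to 3 against exons 4 and 5 before ranking the groups or claiming that the transcripts are full length.

So I'd conclude that overall HMGA2 expression is raised in all three tumour groups relative to normal fat. Rings have a point estimate about twice that of rods, roughly one log2 unit, but these 13 and seven tumours establish neither a difference nor equivalence. I'd report the ratio with its Tukey interval and the individual values, without attributing the gap to chromosome form.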